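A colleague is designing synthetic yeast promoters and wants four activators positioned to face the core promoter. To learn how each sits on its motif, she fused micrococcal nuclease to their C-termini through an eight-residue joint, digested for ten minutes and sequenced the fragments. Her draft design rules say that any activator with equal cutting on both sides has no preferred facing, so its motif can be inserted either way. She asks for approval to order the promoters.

Hold the order, because symmetric cutting does not show that a protein binds without orientation. The pattern reflects where the nuclease can reach. A flexible tail may let it visit both flanks however short the joint is. Conversely, a short joint can eliminate cleavage, probably when a folded domain holds the terminus away from DNA. Rebuild the maps as follows, giving most attention to the first two steps.

1. Use a shared linker of about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG and a few joining residues, all ahead of the nuclease.
2. Examine each activator's domains and tag the end held nearest the DNA. Where cutting is symmetric, consider the opposite end, which can change the pattern.
3. Run the existing fusions only beside their longer counterparts. An expressed fusion that fails to cut needs a longer linker before anyone declares it unbound.
4. Collect the main sample about 30 seconds after calcium addition, and assess facing at motif matches with p < 0.001. Validate late, poor-motif peaks independently. Also put random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites, since late cuts may merely neighbor real binding.
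5. Align sites by motif strand and average fragment ends per base over 100 bp windows. Multiply counts by genome size divided by mapped fragments, and subtract a free nuclear nuclease control scaled the same way.
6. Confirm enrichment at known sites over random regions, expecting roughly tenfold or several tens of fold. Then compare flanks. One-sided cutting supports an orientation, while symmetry leaves it unresolved.

The linker and terminus advice rests on few yeast proteins, so the paired constructs are a necessary check. For any unresolved activator, order promoters with both motif directions and measure their expression.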